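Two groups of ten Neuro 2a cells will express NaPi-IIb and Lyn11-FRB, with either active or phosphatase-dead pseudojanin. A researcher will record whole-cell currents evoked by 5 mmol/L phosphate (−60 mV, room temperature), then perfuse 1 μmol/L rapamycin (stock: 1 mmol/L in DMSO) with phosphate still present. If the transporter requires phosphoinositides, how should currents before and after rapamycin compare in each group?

NaPi-IIb moves net positive charge inward with phosphate, so 5 mmol/L phosphate should produce a steady inward current at −60 mV. Rapamycin joins the FKBP domain of pseudojanin to membrane-anchored Lyn11-FRB, bringing the enzyme to the plasma membrane. Active pseudojanin then depletes PI(4,5)P2 and PI4P, typically over tens of seconds to a couple of minutes. The phosphatase-dead version is recruited in the same way but leaves those lipids intact.

The rapamycin brings some DMSO with it, which could mimic lipid depletion if it inhibited the transporter. However, diluting a 1 mmol/L stock to 1 μmol/L gives only 0.1% DMSO, which is unlikely to affect the current appreciably over a few minutes. Both groups also receive the same amount, so the solvent could not produce a decline confined to cells with the active enzyme.

Because expression varies between cells, each cell's phosphate-evoked current after rapamycin is best expressed as a fraction of its own starting value, and those fractions compared between the groups.

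If the transporter requires these phosphoinositides, both groups should begin with broadly similar inward currents. After rapamycin, the current in cells with active pseudojanin should shrink towards the phosphate-free baseline and stay reduced, giving an after-to-before ratio clearly below one. In cells with phosphatase-dead pseudojanin, it should remain essentially unchanged, with a ratio near one.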